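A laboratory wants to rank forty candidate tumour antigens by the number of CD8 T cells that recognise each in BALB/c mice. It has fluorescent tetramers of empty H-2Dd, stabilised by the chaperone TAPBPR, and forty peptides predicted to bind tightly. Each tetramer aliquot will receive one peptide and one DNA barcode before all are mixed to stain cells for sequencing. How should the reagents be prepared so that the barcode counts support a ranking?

A barcode identifies an antigen only if its tetramer displays the assigned peptide. Every site begins occupied by TAPBPR, which widens the groove and weakens peptide binding roughly a hundredfold. Even tight binders load slowly onto this form of H-2Dd, so an hour leaves many sites chaperoned.

A wash with dilution factor D then gives approximately:

TAPBPR retained = bound TAPBPR + released TAPBPR / D.

Increasing D cannot remove the first term. Expect such material to need about 2.5 times more tetramer for half-maximal staining (EC50). Its TAPBPR could also swap peptides between pooled barcodes, corrupting the ranking. Release must therefore finish before washing, which leads to this procedure.

1. Incubate each aliquot overnight at 4 °C with a tenfold molar excess of peptide over MHC monomer. Do not count on warmth or extra peptide to save time.
2. With biotinylated barcodes already attached, block streptavidin with a tenfold molar excess of biotin for one hour at room temperature.
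3. Wash aliquots separately on 100 kDa spin filters with about 1,000 volumes of PBS.
4. Run SDS-PAGE beside a no-peptide control. Heavy chain, β2-microglobulin, streptavidin and any fluorescent protein should remain, but TAPBPR at 45–50 kDa should vanish. Otherwise, extend loading, verify peptide binding and rewash.
5. Pool only TAPBPR-free aliquots, and keep them at 4 °C for up to three weeks.
6. Titrate on cognate T cells against refolded and irrelevant-peptide tetramers, because saturation hides incomplete loading. Properly loaded H-2Dd may still have two to three times the refolded EC50 while staining well at 1 µg/mL.

If TAPBPR persistently binds peptide-loaded H-2Dd, consider the M228T mutation and validate its staining. The timing evidence covers one peptide, so your penalty may differ. Alleles differ too, and HLA-A*02:01 can release TAPBPR within an hour at room temperature. For new alleles, confirm that empty molecules bind TAPBPR, and shorten overnight loading only when a time course shows the band disappearing completely.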